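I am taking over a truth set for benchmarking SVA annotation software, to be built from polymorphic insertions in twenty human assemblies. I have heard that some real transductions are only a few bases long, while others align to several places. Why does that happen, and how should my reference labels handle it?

The short ones occur at the 3′ end and go down to 9 bp. They often match a candidate source's target-site duplication (TSD), most probably because it was copied along with the element. A few of the tiniest could instead be mutated tail matching by coincidence. Multiple alignments can come from other SVAs carrying the same segment, processed pseudogenes or repeats.

If my labels require 30 bp and unique placement, I will penalise software for correct calls. So I will inspect every insertion against its consensus, with 500 bp flanks, and flag extra non-poly(A) sequence inside its TSDs. I will pick sources by SVA similarity alone and compare short segments with the sequence after their tails, then after equally many unrelated tails. Only lengths with a clear excess of source matches qualify as truth.

For repeated hits, I will apply an identity filter and reject origins followed by poly(A) or enclosed with an SVA in one TSD pair.

I will score tools with and without short calls, leaving unresolved segments and ambiguous origins unscored.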